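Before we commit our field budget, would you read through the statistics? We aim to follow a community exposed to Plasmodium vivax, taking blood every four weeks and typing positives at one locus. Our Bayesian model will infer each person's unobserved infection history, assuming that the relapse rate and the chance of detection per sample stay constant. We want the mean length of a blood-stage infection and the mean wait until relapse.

What catches my eye is the pairing of a single locus with that relapse model. In simulated vivax cohorts, this combination consistently underestimates both quantities you want, so infections look too brief and relapses too frequent. Set aside time to test it against known answers.

Once you have a fit, generate a few artificial cohorts with your four-weekly visits, your detection probability and your fitted shape for the duration distribution. Give some your estimated mean duration and others about three times that. The longer setting matters because your estimate may already be far too low. Refit them all with the original priors, and compare duration and time to relapse with the values you put in.

If both settings are recovered, publish the estimates and credible intervals normally. If large errors fall on either side of the truth, call the quantity poorly identified and give no bound. If the refits fall short, the real means could be well above your upper credible limits, and you should publish your figures as probable lower bounds.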